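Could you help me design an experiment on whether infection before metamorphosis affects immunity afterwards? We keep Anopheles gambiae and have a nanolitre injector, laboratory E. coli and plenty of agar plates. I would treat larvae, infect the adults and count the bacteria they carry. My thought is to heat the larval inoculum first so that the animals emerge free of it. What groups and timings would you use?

Keep the bacteria alive for your main larval treatment. In Anopheles gambiae, you can expect this to leave challenged adults with some 60–80% fewer bacteria than adults from untreated larvae. Heat-killed E. coli has hardly any effect on those loads, so heating could lead you to dismiss a real consequence of infection.

1. Divide one batch of early fourth-instar larvae into live E. coli, sterile LB and untreated groups. The broth group accounts for the wound and the medium. Add heated cells only as an extra comparison.
2. Inject the live group in the mesothorax with 69 nL of E. coli in LB, containing about 34,000 colony-forming units. Give the broth group the same volume.
3. Rear the groups separately under matching conditions and record emergence dates.
4. Challenge five-day-old adults by injecting live E. coli into the thorax, using the same dose across treatments.
5. After 24 hours, homogenize each adult, plate dilutions and count the colonies that grow.
6. Compare the live group with both controls, analysing males and females separately.

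You are right that the larval bacteria can reach the adult. Deal with that in your wording by reporting immune activation across life stages. Call it priming only if you also show that immunity is back at rest before the challenge.

If infected larvae are ruled out altogether, inject 69 nL of 1 µm carboxylate-modified microspheres at 0.2% solids in phosphate-buffered saline. These undegradable beads lower adult loads by about 60%, although the experiment then concerns a response to particles. Your question is about infection, so grow a live culture for injection day.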